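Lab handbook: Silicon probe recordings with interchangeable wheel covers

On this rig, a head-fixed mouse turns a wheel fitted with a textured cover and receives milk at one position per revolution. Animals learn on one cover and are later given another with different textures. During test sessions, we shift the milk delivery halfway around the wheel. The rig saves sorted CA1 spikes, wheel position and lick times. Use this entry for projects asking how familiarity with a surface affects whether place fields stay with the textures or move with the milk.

1. Test the second cover twice, on first exposure and again once its lap count matches the first cover's. A single old-versus-new comparison mixes novelty with order, because CA1 can become mostly goal-referenced in a second environment and keep that bias after training. Support for this is slim, and some virtual reality setups show only a modest rise, for unknown reasons. Establish what happens on this wheel.

2. Obtain the first-cover baseline before the mouse ever touches the second. Going back afterward may not restore the original coding.

3. Keep the milk position fixed during training, and alternate which cover comes first across mice. This prevents texture differences from posing as experience effects.

4. Retest control mice on their first cover on the same schedule, since time and repeated shifts could also change referencing. When animals are available, use separate cohorts so that every test is a first shift.

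5. Record about 100 laps before and 100 after each shift. Analyze units with reliable fields in both blocks, because noisy peaks produce false movement.

6. Calculate d = min(|Δ|, L − |Δ|), with Δ the peak change and L the circumference, because position wraps around. Score d ≤ w as space-referenced, d ≥ L/2 − w as goal-referenced, and anything else as intermediate. Take w from where a fixed-reward session's shift histogram reaches chance. Random remapping gives 2w/L per referenced class.

7. List all three fractions per mouse, as intermediates can approach half. Correlate population vectors in wheel and milk coordinates to exclude threshold artifacts, and plot field locations to see whether goal coding spreads around the wheel.

8. Base the conclusion on the matched-lap test. Movement back toward baseline favors novelty, while a continuing bias beyond that of controls favors history, without proving permanence. Never merge the two covers into one familiar condition, which would hide this difference.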